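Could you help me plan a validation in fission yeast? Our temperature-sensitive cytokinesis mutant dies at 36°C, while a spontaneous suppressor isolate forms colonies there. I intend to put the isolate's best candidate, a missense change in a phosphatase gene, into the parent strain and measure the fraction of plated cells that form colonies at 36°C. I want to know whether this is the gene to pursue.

A real suppressor can look nearly inactive when rebuilt and tested at the usual restrictive temperature. This is known from one C. elegans allele, where half a degree of cooling reveals rescue, so check it in your yeast. Plate the edited strain beside the parent at 36°C and slightly below, since cooling may help the parent too. Clear rescue at either temperature keeps the candidate. Otherwise, revert it in the original isolate and compare with the unreverted isolate at 36°C. Pursue the gene if rescue disappears or clearly falls, and move on if it doesn't.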